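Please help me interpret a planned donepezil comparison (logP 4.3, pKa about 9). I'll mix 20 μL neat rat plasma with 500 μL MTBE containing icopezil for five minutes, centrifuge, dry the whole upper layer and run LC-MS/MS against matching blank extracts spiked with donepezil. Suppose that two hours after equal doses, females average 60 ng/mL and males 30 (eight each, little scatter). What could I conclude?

The first thing to examine is extracting a base from plasma without adding alkali. At pH 7.4, only about 2.5% of donepezil is neutral, but a logP of 4.3 still gives a logD of roughly 2.7. MTBE is not octanol, but you have a 25-fold excess of it, so even a distribution coefficient fifty times lower would extract over 99% of the drug from a simple aqueous phase. Plasma pH also tends to rise during handling, which helps. Protein binding will hold some back, but it is reversible, and five minutes of mixing with that much solvent should release most of it.

Your calibrators are spiked after extraction, so they do not correct for any donepezil left behind, and icopezil that starts in the solvent may not fully track that loss. Absolute concentrations could therefore read somewhat low. To create your result, though, recovery from male plasma would have to be half that from female plasma. With partitioning this favourable, ordinary sex differences in proteins or lipids are very unlikely to do that. Differential ion suppression would likewise have to be twofold after internal standard correction, which is implausible for such a small, fairly clean extract. Comparing spikes made before and after extraction in each sex's plasma would document the recovery.

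You could conclude that females have about twice the total plasma donepezil concentration of males at two hours, assuming the doses were equal per kilogram. If they were equal in milligrams, the females' lower body weight could explain much of the gap. Slower metabolism in females is a plausible explanation, given the sex differences in rat liver cytochrome P450 enzymes, but one time point cannot separate clearance from absorption or distribution. You would need a time course before claiming twice the overall exposure or a longer half-life.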